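Treatments meant to abolish an activity often merely reduce it. In mouse retina, the usual drugs for stopping rod and cone signals can leave responses to darkness, probably through incompletely blocked receptors. An additional antagonist is needed before the remaining responses can be assigned to another source.

Similarly, a plant hormone receptor redesigned to recognise a synthetic chemical still reacts weakly to the hormone, probably because its pocket retains some affinity. At high doses, two supposedly independent cellular switches therefore become linked.

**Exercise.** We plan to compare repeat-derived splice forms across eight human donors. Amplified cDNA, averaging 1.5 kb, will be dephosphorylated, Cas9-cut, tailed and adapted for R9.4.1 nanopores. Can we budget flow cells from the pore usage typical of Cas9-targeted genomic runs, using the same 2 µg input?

**Solution.** Phosphatase is the incomplete blockade, and short molecules supply the high dose, with twenty times the ends of 30 kb DNA. Their surviving 3′ hydroxyls probably join adapters unproductively. Over half the available pores will show adapter, so that budget risks undersampling every donor.

Dilution would discard target as well, so follow the retinal example and add a blocker. Before dephosphorylation, treat each sample with 20 U terminal transferase and 0.1 mM ddGTP in cobalt-containing buffer for two hours at 37 °C, then inactivate and purify. This nearly clears the adapter state. After cutting, digest Cas9 with thermolabile protease and inactivate it, for about fourfold more yield. Base the budget on one pilot prepared this way.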